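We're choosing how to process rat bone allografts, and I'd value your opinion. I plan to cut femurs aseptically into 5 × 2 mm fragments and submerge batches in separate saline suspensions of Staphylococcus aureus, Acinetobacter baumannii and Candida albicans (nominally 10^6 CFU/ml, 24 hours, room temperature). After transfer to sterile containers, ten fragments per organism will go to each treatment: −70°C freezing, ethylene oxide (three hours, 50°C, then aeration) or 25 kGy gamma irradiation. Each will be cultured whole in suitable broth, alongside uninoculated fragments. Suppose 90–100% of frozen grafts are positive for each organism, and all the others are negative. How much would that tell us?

I first ask whether the negative grafts carried live organisms to begin with. Saline supports little growth, the inoculum is nominal, and attachment could vary. But the frozen fragments went through the same soak and transfer, and freezing cannot add organisms. With 90–100% of them positive and the uninoculated fragments negative, inoculation and recovery evidently worked. Even if three fragments in ten escaped contamination, the chance of ten being negative for that reason would be roughly six in a million. I can dismiss that explanation.

Could residual ethylene oxide suppress survivors in the broth? It would have to remain inhibitory after aeration and dilution from a tiny fragment, throughout incubation and for all three organisms. That seems much less likely than killing, since these are non-spore-forming bacteria and a yeast, all susceptible to the gas and to 25 kGy. Culturing fragments whole also makes this a sensitive test for survivors. Adding a few organisms to negative broths afterwards would confirm that they support growth.

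I would take the result largely at face value: freezing at −70°C does not decontaminate these grafts, whereas ethylene oxide and gamma irradiation each reduced all three organisms below detection, with 0 of 30 positive against at least 27 of 30 frozen. That is enough to reject freezing alone as a decontamination step and take either other method forward. It doesn't rank those two or establish a formal sterility assurance level, so I would choose between them on graft incorporation, mechanical strength and practicality.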